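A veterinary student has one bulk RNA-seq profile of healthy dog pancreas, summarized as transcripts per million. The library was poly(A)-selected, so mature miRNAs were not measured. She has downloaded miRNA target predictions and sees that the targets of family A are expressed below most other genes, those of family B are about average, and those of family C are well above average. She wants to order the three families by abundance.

**1. What order do these data support?**

A is probably the most abundant, while B and C cannot be ordered. Placing C last is tempting, but within one profile, families with raised targets are not detectably scarcer than families with unshifted targets. Both B and C get the label "no detected repression".

**2. Why might C's targets be high, then?**

They are different genes from B's targets and have their own properties. Raised sets tend to have long, GC-poor 3′UTRs, although a causal link is unproven. B may also be too scarce to repress anything measurably, in which case being scarcer would change little. Sequencing removes neither difficulty.

**3. How should she support the call for A?**

She should take conserved seed-match predictions and keep families with more than 50 expressed targets. Against all expressed predicted targets, she tests for lower log expression with one-sided Wilcoxon and Welch tests. Passing both at p < 0.1 makes A a candidate. She can then measure miRNAs by RT-PCR, comparing lowered and raised families separately with unshifted ones.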